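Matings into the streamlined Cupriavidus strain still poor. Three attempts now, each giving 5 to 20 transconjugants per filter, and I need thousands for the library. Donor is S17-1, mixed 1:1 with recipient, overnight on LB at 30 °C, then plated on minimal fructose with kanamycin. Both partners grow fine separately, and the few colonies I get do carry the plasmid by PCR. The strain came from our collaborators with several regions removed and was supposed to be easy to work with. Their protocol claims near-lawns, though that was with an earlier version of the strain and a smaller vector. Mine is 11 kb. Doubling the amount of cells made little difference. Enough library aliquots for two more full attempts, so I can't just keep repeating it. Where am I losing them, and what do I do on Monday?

My best bet is that the recipient is rejecting the plasmid. Your larger vector may carry more restriction sites. It's also possible that streamlining removed a methylase that kept a methylation-dependent (Type IV) nuclease silent, which could now attack DNA methylated by S17-1. Next come the vector itself (poor mobilization, replication or toxic inserts), then harsh selection, since the deletions may have impaired growth on minimal medium.

Leave the library frozen on Monday. Mate your empty vector, a few library clones if available, and the collaborators' small vector into both strain versions, requesting those and the genotypes today. Include an E. coli recipient you can select for, and count donors, recipients and transconjugants afterward.

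If only the new strain fails, use the earlier one if you can. Otherwise try heating recipients at 45 to 48 °C for five to ten minutes before mating, which can weaken restriction, and check survival. If the new strain has lost a methylase, also try a dam dcm donor, such as JM110 with a helper plasmid. Improvement suggests methylation-dependent restriction, so switch donors or test restoring the methylase alone. If your vector also transfers poorly into E. coli, check its oriT and remake the donor. If only the clones fail, suspect insert toxicity and keep expression off.

Split each mating between direct selection and two to three hours of recovery in broth, and try half the kanamycin with a recipient-only control. Improvement points to selection. Use washed, log-phase donors throughout.

Spend an aliquot only once a pilot predicts enough colonies, then pool many filters and freeze spare donor culture. A tenfold gain across thirty filters gets you into the thousands.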